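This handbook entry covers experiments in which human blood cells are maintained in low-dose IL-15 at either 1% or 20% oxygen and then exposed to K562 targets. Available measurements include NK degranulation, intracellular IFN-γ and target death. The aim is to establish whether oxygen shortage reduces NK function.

1. Harvest whole PBMCs on day 3 for CD107a and IFN-γ, because hypoxia lowers both then. By day 7, degranulation evens out and the IFN-γ difference reverses, probably because dividing normoxic controls produce less cytokine.
2. Measure target death if you harvest on day 7, since killing stays defective behind normal degranulation.
3. Avoid enriched NK cultures for this flow comparison, as they show little difference against K562 on either day.
4. Try both harvests locally before committing, because the supporting evidence is thin and day 3 may not be optimal.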